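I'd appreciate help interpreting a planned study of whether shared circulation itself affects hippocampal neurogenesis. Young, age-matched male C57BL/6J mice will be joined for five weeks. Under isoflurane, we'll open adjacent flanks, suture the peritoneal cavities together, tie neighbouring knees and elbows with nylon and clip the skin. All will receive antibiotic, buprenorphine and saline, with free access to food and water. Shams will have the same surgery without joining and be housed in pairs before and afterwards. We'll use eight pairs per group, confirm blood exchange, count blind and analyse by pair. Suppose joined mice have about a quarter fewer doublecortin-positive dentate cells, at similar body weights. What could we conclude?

To attribute the difference to shared circulation, the groups would need to be alike in the other things that affect neurogenesis. Your shams cover anaesthesia, incisions, drugs and companionship. They don't cover spending five weeks tied at the knee and elbow to another mouse.

Could that account for a quarter fewer cells? Joined mice must coordinate every movement, and their walking, rearing and climbing remain restricted after the wounds heal, whereas shams soon move freely. They also cannot withdraw from their partner, which is a plausible source of chronic stress. Dentate neurogenesis is sensitive to both activity and stress, and both would push it downwards here, quite possibly by that much. Doublecortin mostly marks cells born in the preceding two to three weeks, so the cells you count will have arisen while the groups were living very differently. Similar body weights argue against serious undernutrition, but don't show equal activity or stress.

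There is also little reason to expect a large effect from the blood itself, since each mouse receives it from a partner of the same age, sex and inbred strain. Confirming exchange shows that the circulation is shared, and blind counting and analysis by pair make the difference credible, but none of these identifies its cause.

The comparison you need is with pairs tethered at the same joints for the same time, with similar wounds closed separately so that no vascular bridge forms. Confirm that they don't exchange blood, and compare activity and corticosterone across groups. A deficit in parabionts relative to those pairs would be much better evidence for a circulatory effect.

As designed, you could conclude that parabiosis as a whole lowers the number of immature dentate neurons by about a quarter relative to sham surgery. You could not conclude that shared circulation is responsible.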